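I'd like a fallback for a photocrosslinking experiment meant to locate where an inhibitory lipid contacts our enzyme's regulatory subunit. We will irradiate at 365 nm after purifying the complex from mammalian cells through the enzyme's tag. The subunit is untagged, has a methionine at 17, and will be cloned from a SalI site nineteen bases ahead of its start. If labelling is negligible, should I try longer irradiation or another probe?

Both options assume that a correct gene guarantees a complete protein, although yours has incidental sequence in front. Such sequence can cost a protein its opening residues, probably by relocating initiation, without disturbing capture through a partner.

Your SalI fragment might yield a subunit starting at 17. If the lipid needs the missing segment, you would reject one good probe after another.

Check the protein first. The evidence is narrow, but a remnant can apparently leave most complexes with a clipped subunit that no longer senses its ligand. Reclone with just a site and Kozak element before the unchanged coding region, and make a control starting at 17. Compare all three preparations on a high-resolution gel, where intact subunit should run about 1.8 kDa above the control. Repeat the crosslinking on complex showing that single upper band and clear lipid inhibition.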